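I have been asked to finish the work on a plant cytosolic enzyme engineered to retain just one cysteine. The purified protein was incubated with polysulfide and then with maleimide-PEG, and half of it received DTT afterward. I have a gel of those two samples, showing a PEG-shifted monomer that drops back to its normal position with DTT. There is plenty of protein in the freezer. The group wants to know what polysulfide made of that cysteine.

Maleimide-PEG labeling can break sulfur bridges between subunits, so even a completely dimeric protein can end up as a monomer with DTT-removable PEG. My gel therefore supports sulfur incorporation, but I cannot yet call the product a persulfide. Evidence for this cleavage comes from one repressor, so I need to check our enzyme directly. I will repeat the treatment, hold back an unlabeled aliquot, and run it unboiled beside the other two on a non-reducing gel. Its band intensities will give me the crosslinked fraction, dimer/(dimer + monomer). If it is monomeric, the persulfide reading stands.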